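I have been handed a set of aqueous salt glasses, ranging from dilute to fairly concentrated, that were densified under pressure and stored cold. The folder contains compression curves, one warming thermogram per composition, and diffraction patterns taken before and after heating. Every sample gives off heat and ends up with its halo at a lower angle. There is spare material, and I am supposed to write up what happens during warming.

Ordinarily I would match the end states to pure water's and declare polyamorphism, but that ignores the route between them. A solute-dominated glass can reach much the same endpoint, releasing heat, just by relaxing once it becomes mobile.

What I really need to know is whether the dense state has its own glass transition. I will pressure-anneal the spare material to expose it, with water and a concentrated solution as references. Then I will heat just past the exotherm, short of crystallization, anneal near 128 K for half an hour, cool, and scan again.

If the first scan has a distinct, lower transition, polyamorphism is supported. If both scans share one large transition like the concentrated reference, I lean toward relaxation. I must not judge from the second scan alone, since either process can leave a large step near 140 K.

I also want diffraction at 2 K intervals to agree, showing coexistence or drift respectively. Until then, any mechanism I assign is provisional. The literature is mixed, so I will locate the crossover for this salt and preparation myself.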